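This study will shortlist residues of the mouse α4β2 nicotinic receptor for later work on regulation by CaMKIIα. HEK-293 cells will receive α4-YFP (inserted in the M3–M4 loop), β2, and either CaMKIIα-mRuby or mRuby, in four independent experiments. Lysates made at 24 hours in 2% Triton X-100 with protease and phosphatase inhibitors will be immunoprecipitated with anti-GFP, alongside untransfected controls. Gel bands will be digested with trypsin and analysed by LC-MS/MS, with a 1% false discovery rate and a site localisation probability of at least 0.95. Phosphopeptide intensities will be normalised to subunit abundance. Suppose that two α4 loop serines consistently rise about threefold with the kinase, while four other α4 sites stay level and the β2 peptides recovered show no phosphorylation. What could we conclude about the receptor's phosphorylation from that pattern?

If this shortlist later proved wrong, the cause would have to be something that the mRuby and untransfected controls cannot reveal. One candidate is the YFP, which sits in the very loop being mapped and is present in both arms. It could mask a nearby site or alter its accessibility. However, this loop is long and largely flexible, and it generally tolerates fluorescent protein insertions without loss of assembly or function. To create two false hits, the tag would have to expose serines that are normally inaccessible, which is unlikely in such a region. Missing a site beside the insertion is more plausible, but would leave the two hits intact.

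A second possibility is that CaMKIIα acts through another kinase or a phosphatase. A day of coexpression allows this, and the design cannot exclude it. It would undermine a claim of direct phosphorylation, but both residues would still be relevant to regulation by CaMKIIα. The four level sites and the normalisation to subunit abundance argue against a general rise in phosphorylation or a difference in recovery.

The largest blind spot is peptide coverage. Tryptic peptides can be too short, too long or too poorly ionised to be identified, and sites with low occupancy are easily missed. This limits the negative result for β2 without weakening the positive result for α4.

The pattern therefore supports the conclusion that CaMKIIα coexpression selectively raises phosphorylation of two α4 loop serines about threefold in HEK-293 cells, and both belong on the shortlist. The other four sites are phosphorylated but do not respond detectably under these conditions. For β2, no phosphorylation was detected in the regions covered. Absolute occupancy, direct action of the kinase and effects on surface receptors remain questions for follow-up with purified kinase and alanine substitutions in untagged α4.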